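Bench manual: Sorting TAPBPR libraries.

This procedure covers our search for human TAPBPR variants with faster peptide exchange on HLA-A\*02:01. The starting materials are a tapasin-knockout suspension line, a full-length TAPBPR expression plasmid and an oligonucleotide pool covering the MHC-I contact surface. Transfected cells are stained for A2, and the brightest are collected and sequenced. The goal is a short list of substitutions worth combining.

Surface A2 can rise even when the transfected TAPBPR cannot bind folded MHC-I. The TN6 interface mutant has this defect, yet rescues well with the native transmembrane domain and tail. Chaperoning of nascent molecules is the likely, though unproven, cause. Sorting only full-length variants can therefore retain poor editors.

1. **Build the main library on the HLA-G transmembrane domain.** Joining the luminal domain to this anchor allows it to reach the surface and makes rescue TN6-sensitive. No other choice matters as much.

2. **Build a native-anchor library for comparison.** It reports intracellular chaperoning relative to empty vector. A mutation that breaks the protein core is a sensible inactive control.

3. **Test wild type and TN6 with each anchor before booking the sorter.** Relative rescue is (mutant − vector)/(wild type − vector), calculated from A2 fluorescence. Expect a high value for native TN6 and roughly zero for chimeric TN6. Stop if the latter rescues, because enrichment could not then be attributed to editing. These expectations derive from one overexpressing line, so repeat this check for new cells or allotypes.

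4. **Quantify TAPBPR both overall and at the surface.** An active editor may fail to rescue, possibly because it accumulates internally and sequesters MHC-I.

5. **Collect A2-high cells and compare enrichment between libraries.** Choose substitutions favored more strongly in the chimera, since that format depends on engaging folded molecules. Prefer positions that tolerate mutation, and look closely at those facing the α2 helix.

6. **Measure exchange with purified single and combined mutants.** Brightness does not give a catalytic rate. Load A2 with a moderately stable placeholder that seldom leaves spontaneously, add ectodomain and fluorescent peptide, and follow polarization. Fit each concentration's trace to a single exponential, then rank variants by the slope of apparent rate against TAPBPR concentration.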